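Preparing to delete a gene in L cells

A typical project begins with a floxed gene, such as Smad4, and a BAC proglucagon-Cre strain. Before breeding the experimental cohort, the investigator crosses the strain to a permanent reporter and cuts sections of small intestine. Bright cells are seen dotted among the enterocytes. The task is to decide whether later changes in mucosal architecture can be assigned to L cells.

Stain adult tissue for GLP-1, vimentin and α-smooth muscle actin, and score the villus cores as a compartment in their own right. The driver also recombines in spindle-shaped, hormone-negative mesenchymal cells there, which become detectable only after birth. Endocrine, neuronal and leukocyte markers cannot identify them. Express specificity as labelled GLP-1 cells divided by all labelled cells, including those in the lamina propria.

These cells can apparently generate a phenotype themselves, though the evidence concerns just one tumour suppressor. Where stroma and epithelium both express the target, verify the result with an epithelium-restricted Cre.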